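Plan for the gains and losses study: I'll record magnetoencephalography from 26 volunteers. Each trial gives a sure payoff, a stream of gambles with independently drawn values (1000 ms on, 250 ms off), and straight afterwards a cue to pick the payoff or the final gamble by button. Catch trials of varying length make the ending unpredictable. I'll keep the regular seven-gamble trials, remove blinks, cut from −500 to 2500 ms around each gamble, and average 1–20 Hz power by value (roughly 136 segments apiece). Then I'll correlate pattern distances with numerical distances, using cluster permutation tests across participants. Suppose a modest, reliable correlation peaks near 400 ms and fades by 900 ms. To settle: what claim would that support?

Let's start with what the sensors see. They pick up fields from cortical currents, along with eye and muscle activity, so anything that varies systematically with value could enter our averages. Each segment also overlaps neighbouring gambles, but their values are drawn independently, so they add noise without sorting by the current value. If nothing tracked that value, we would expect a correlation hovering around zero.

The button press deserves a closer look, because the final gamble's value does predict the choice, and our segments run past the cue. However, only one segment in seven is a final gamble. Its cue arrives at about 1250 ms, and the press comes a few hundred milliseconds later. Low-frequency power estimates smear timing, but a motor effect should still be strongest late. Even if people anticipate the seventh gamble and prepare early, that activity should build towards the response. To explain our curve, it would have to peak at 400 ms, survive sevenfold dilution and vanish just as movement approaches. That is unlikely, and dropping the final gambles would be an easy confirmation.

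Could we just be seeing the appearance of the numbers? Different digits evoke different visual patterns, but their shapes would need to grow more dissimilar in step with numerical distance. For ordinary numerals that relationship is weak, and we would expect it to be strongest at roughly 100 to 200 ms. It is a poor explanation for a 400 ms peak.

So we can claim that low-frequency activity carries a transient, graded representation of the displayed amount, with closer values evoking more similar patterns, reliably across participants. A modest correlation is reasonable for such noisy measurements. The timing is approximate, since cluster tests do not establish exact onsets or offsets, and the analysis does not separate numerical magnitude from subjective value or show that the signal drives choice.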